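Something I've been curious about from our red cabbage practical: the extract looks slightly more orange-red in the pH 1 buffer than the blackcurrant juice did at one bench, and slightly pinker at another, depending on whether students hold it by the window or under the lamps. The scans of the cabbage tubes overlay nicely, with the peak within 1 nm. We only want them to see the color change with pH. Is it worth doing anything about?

No, nothing is wrong, and the practical is fine as it is. Scans that overlay with peaks within 1 nm tell you the cabbage tubes are essentially the same color, so the difference between benches is almost certainly the lighting.

The color you see depends on both what the solution absorbs and the light passing through it. Daylight contains proportionally more blue than warm indoor lamps, so a red solution tends to look pinker by the window and more orange indoors. Cabbage and blackcurrant also contain different anthocyanins, with somewhat different spectra, so a change of light can shift one more than the other. That is why even a side-by-side comparison can vary around the room.

These shifts are tiny beside what you want students to see, which is red in strong acid, through purple near neutral, to blue, green and eventually yellow as the solution becomes more alkaline. At most, I'd have them line up their tubes against white paper and view the whole series in one place, and accept "red," "pink" or "orange-red" for pH 1. Have them note the alkaline colors promptly, because those really do change as the pigment breaks down.

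If a student asks, have them carry the same pair of tubes from the window to the lamps. It takes a few seconds and shows nicely why we use a spectrophotometer to compare colors.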